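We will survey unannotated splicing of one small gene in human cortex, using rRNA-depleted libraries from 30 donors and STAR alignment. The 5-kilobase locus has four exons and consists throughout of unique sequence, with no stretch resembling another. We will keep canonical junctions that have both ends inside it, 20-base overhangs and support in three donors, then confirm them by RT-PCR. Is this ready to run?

Review. Seeking new joins in intron-rich data made me pause, because software can fake a join by dividing an imperfect match between two similar sequences. STAR does that at neighbouring repeats, several times more often in depleted than in poly(A) brain libraries, and the resulting introns can pass filters like yours. They ordinarily call for a screen of flank similarity and copy number.

However, the error requires a second copy for the read to land in. Both ends of every junction you keep lie in a locus that has no such copies, so the screen would have nothing to find. Proceed with the stated filters and RT-PCR.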